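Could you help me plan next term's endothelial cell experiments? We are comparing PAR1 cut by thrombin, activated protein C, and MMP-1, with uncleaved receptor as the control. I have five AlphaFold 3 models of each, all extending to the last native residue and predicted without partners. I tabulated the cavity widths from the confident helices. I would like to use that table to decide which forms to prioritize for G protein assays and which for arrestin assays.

Those widths come from a program that builds the whole chain at once, including the parts you did not measure. Given an empty effector cavity, it can fill it with PAR1's disordered C-terminal tail and arrange the helices around that false partner. Your table could therefore rank tail placement, even if the tail has very low pLDDT. Here is what I would do.

First, reopen the files with everything showing. Tally the insertions and see whether those models are wider. The size of this bias is poorly documented.

Second, and most importantly, prepare new inputs that stop just past helix 8. Editing the existing coordinates will not move the helices back. Locate the boundary from structures and the fall in confidence, verify that helix 8 survives, and try a neighboring endpoint.

Third, give all four forms that same ending. Start the control after the signal peptide and each product at its cleavage site. Collect five models from each of 20 seeds, and expand the full-length sets to match. Note any N-terminal docking in the ligand pocket, including in the control.

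Fourth, make a two-dimensional histogram of the Cα distances 3.50 to 6.36 and 5.58 to 8.47, and another for two distances spanning the ligand pocket. Add experimental active and inactive structures as landmarks.

Fifth, compare each form before and after shortening. Lost opening points to the tail, whereas retained opening could come from the docked N-terminus or the training data.

Finally, set your priorities by comparing the shortened forms. Consistent opening might suggest G protein coupling, and a narrower cavity might suggest different signaling, but the evidence for that mapping is thin. Model counts do not give cellular populations, so run both recruitment assays on your priority forms.

Use intact PAR1 in cells, since its tail carries real regulation. If you later model arrestin binding to the phosphorylated tail, restore it and remove arrestin's autoinhibitory C-terminus.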